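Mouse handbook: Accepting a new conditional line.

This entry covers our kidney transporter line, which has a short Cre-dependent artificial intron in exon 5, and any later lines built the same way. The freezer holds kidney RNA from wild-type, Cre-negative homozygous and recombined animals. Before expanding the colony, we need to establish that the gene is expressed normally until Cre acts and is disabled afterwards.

1. Quantify the junction between exon 5's post-cassette portion and exon 6. The cassette's donor can bypass that portion in some transcripts without Cre, and virtually all with Cre at susceptible loci.
2. Run a distant junction alongside, reporting both as 100 × 2^(−ΔΔCt) percent of wild type. Distant assays count bypassed transcripts and may look healthy, so a lower local value suggests skipping.
3. Require a post-cassette length indivisible by three, with an early stop upon skipping, because in-frame products might function.
4. Repeat for every line, because outcomes differ and nobody knows how common this is.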